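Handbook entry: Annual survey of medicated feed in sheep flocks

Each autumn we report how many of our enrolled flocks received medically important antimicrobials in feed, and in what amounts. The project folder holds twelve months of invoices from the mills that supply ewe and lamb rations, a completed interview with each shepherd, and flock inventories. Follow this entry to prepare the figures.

1. Request prescriptions and sales records from every veterinary practice attending each flock, including handwritten prescriptions and older ones still valid. Premix bought from a veterinarian bypasses the mill, and shepherds may not mention it, so both sources in the folder can miss the same flocks.

2. Ask shepherds what they added to feed or milk during outbreaks, because they may not consider that medicated feed.

3. Trace each prescription to a mill delivery, a veterinary sale or no purchase. One that looks unfilled may have been filled at the practice.

4. Trace deliveries back to prescriptions, because some will have none.

5. Count flocks with a purchase or reported use in any source. List unfilled prescriptions separately, since they show only intent.

6. Calculate grams of drug as kilograms of feed × mg/kg ÷ 1000, prorate to the survey year, and divide by animal-years so that flocks are comparable.

Until veterinary records arrive, report "at least N flocks." Limited dairy evidence suggests that about half of users can be missed. Measure the gap in sheep by counting with and without those records.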